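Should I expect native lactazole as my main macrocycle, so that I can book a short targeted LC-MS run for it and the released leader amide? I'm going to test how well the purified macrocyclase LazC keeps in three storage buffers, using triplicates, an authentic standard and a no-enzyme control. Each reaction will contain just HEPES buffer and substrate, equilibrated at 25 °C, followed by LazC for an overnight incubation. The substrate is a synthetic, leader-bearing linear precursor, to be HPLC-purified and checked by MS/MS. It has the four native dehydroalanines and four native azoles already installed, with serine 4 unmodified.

LazC forms the central pyridine of lactazole by joining two dehydroalanines in a formal [4+2] cycloaddition, followed by loss of water and elimination of the leader as a C-terminal amide. It needs a leader-bearing precursor with the appropriate dehydroalanines and azoles, and this substrate supplies them. The unmodified serine 4 might look like unfinished processing, but that residue remains serine in native lactazole A. Four dehydroalanines and four azoles are the expected pattern, with two of the dehydroalanines consumed in making the pyridine.

The sparse reaction mixture is also appropriate. ATP, glutamyl-tRNA and flavin serve the upstream enzymes whose work has been replaced by synthesis, and the macrocyclase does not need them. With those enzymes absent, there is no competing maturation route to produce a differently dehydrated macrocycle. Dehydroalanines can react with thiols, but none is included in the reaction buffer and the core cysteines are already thiazoles. Equilibration at 25 °C should not cause appreciable uncatalysed pyridine formation, and the no-enzyme control would reveal it. Purification and MS/MS address precursor identity, while the authentic standard establishes the product's retention time and response.

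An overnight endpoint could conceal a partial loss of activity if the surviving enzyme still converts all the substrate. Equal yields would therefore mean that each stored preparation remains adequate for this reaction, without establishing equal rates. That limits the interpretation of a tie, but does not alter which product to monitor, since weakened LazC should simply make less of the same macrocycle.

Native lactazole is the expected main macrocycle, accompanied by the leader amide. Book the short targeted LC-MS run for those two products as planned.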